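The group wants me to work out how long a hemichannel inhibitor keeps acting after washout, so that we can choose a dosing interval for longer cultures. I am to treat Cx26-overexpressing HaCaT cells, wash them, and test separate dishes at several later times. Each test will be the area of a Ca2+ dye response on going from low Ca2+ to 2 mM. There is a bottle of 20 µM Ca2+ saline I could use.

The dosing interval will rest on when the area climbs back to the untreated level, so I need untreated and blocked cells to look clearly different.

That rules out the bottle on the shelf. It would open channels, but these cells lose their broad, late Ca2+ wave when they start from 20 µM. Since that wave provides much of the area, a fully recovered dish would give only a weak signal. I could read that as lingering inhibition, or be unable to place the recovery time at all. From 60 µM, I get both the early spike and the wave.

At each time point, I will allow 15 minutes in 60 µM Ca2+ at room temperature, counting this as part of the washout. Then I will capture a baseline, add 2 µL of 1 M CaCl2 per mL beside the field, and image for ten minutes. Matched untreated dishes and dishes kept in a validated blocker will mark full activity and full block. I will set the interval from how quickly washed dishes move between those two.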